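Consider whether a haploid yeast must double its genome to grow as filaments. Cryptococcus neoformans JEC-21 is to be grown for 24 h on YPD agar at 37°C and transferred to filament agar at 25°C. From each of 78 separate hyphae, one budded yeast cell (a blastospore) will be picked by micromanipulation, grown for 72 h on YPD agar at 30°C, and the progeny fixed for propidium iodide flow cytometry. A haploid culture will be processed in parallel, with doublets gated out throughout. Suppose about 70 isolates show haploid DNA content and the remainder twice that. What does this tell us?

Propidium iodide reports DNA per cell, assuming the usual RNase treatment, so a haploid in G2 looks like a diploid in G1. Heat exposure and stationary phase can both delay Cryptococcus in G2. However, regrowth at 30°C removes the original heat effect, your parallel haploid shows the normal profile, and doublets are excluded. Any remaining delay would exaggerate the doubled class, and could not make diploids look haploid.

The more relevant risk is that you measure descendants of buds, so diploid hyphae might have yielded cells that later became haploid. But blastospores bud mitotically, unlike the meiotic basidiospores, and Cryptococcus diploids are generally stable enough to survive one round of colony growth. Reduction would have to be nearly complete in about 70 independent isolates, which is implausible. If doubling were required, you would expect mostly diploid profiles, with some mixed or aneuploid ones.

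The result therefore supports the conclusion that JEC-21 does not need to become diploid to filament under these conditions, since about 90% of the hyphae gave haploid progeny. The other eight or so are probably diploid, which 2C and 4C peaks in growing cultures would confirm, although you cannot tell whether they doubled before, during or after filamentation.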